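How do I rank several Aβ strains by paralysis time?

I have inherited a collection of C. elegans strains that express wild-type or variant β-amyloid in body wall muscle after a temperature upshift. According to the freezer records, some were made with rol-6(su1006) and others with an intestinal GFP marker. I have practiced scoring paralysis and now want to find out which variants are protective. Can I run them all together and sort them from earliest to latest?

Accepted answer: Split the collection by marker first, and compare only within each group. For a given construct, expect the Roller version to become paralyzed later than the GFP version, counterintuitive as that is for a worm with a movement defect. A single ranking would tend to flatter your Rollers.

Each group needs its own wild-type Aβ reference, sharing its marker and temperature-sensitive smg-1 background. Worms carrying the marker alone won't do, as they have no Aβ-induced paralysis to time.

Shift synchronized L3 larvae from 16°C to 25°C. Count every two hours, beginning 12 to 18 hours later as determined by a pilot, with GFP strains at the early end. Include three populations per genotype, together exceeding 100 worms, and perform the assay three or more times. For each variant, report its time to 50% paralysis minus that of its own reference in that run.

Only one laboratory's strains support the marker effect, so its size in yours needs measuring. Check promising variants for reduced Aβ by immunoblot and, if possible, confirm the direction in a pair carrying the other marker.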